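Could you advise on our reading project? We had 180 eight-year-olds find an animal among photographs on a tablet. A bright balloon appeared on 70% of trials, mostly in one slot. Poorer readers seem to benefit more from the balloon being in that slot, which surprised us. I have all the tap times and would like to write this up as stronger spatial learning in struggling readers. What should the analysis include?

First, use the balloon-free trials to test whether your result survives adjustment for distractibility. Children whom the balloon delays most have most to save, so poorer readers could show larger benefits without learning any better.

Randomly divide each child's correct unusual-slot trials into two sets. The first mean minus the usual-slot mean is the benefit, S. The second mean minus the balloon-free mean is capture, C. Separate sets keep shared noise out. Regress both S and reading on C, then correlate the residuals. Report this beside your original correlation, with intervals. If the link disappears, you cannot tell learning from distractibility.

Next, find out whether a handful of children supply the score's consistency. Fit a minimum covariance determinant to odd-trial and even-trial S, flagging squared distances over 13.8. With and without those children, average thousands of random split-half correlations, correct with 2r/(1+r), and rerun the reading analyses. Reliability may fall by more than half, although experience with children and photographs is thin. Your learning claim needs to pass both tests.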